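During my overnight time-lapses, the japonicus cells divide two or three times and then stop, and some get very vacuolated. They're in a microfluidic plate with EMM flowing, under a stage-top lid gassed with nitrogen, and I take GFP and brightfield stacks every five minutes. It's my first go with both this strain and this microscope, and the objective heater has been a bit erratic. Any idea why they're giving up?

My best bet is phototoxicity, since GFP stacks every five minutes add up to a heavy dose overnight. Try 15 minute intervals, five to seven slices, minimal excitation and 2 × 2 binning.

Next I'd suspect the heater, as an immersion objective largely sets the cells' temperature. Log it overnight with a probe at the coverslip, aiming for a steady 30 °C. Blocked flow could also starve them, so check that the waste well fills. Nitrogen alone is unlikely to stop japonicus, but humidify it.

To separate these, run your current settings, the gentler ones and brightfield only at well-spaced positions, starting with log-phase cells grown in EMM. If only the GFP fields stall, it's light. If all stall despite good temperature and flow, repeat in air, then in YES under nitrogen. Anaerobic growth in EMM varies between labs, so if both of those work, switch medium for your nitrogen runs.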